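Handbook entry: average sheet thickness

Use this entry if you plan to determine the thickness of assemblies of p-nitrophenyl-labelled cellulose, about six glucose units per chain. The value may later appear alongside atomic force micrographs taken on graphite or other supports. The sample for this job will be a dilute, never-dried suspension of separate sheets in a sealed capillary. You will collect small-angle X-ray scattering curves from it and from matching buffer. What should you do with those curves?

Support choice matters when this cellulose is dried, rehydrated and probed by liquid atomic force microscopy. There, graphite gives badly traced round features and mica gives measurable sheets, both near 4 nm in height. Your signal comes from sheets suspended in a capillary, with no drying, imaging support or tip, so the standard analysis stands.

1. Normalise both curves for exposure and transmission, so that their intensities are comparable.
2. Subtract the buffer curve, because solvent and capillary also scatter.
3. Find the region where intensity I falls roughly as 1/q², with q the magnitude of the scattering vector. This is the behaviour of broad, thin sheets.
4. Plot ln(q²I) against q². The factor q² removes the contribution of the sheet's broad extent, leaving the dependence on thickness.
5. Fit the straight portion, keeping qR below about 1, where the approximation holds. The slope is −R², and R is the thickness radius of gyration.
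6. Calculate T = √12 × R, which applies to a uniform slab, and enter T in the batch record as the equivalent sheet thickness in suspension.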